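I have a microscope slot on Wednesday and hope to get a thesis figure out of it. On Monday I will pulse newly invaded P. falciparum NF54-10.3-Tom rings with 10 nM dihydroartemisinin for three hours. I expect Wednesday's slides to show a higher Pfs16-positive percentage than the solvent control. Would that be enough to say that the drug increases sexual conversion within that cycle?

It would not, because this treatment raises Pfs16 positivity in such rings even though reporter and Giemsa gametocyte counts change little. Keep both cultures going until Friday.

After Monday's washout, measure total parasitaemia on Tuesday, before schizonts rupture, and maintain 50 mM N-acetylglucosamine from that day to block multiplication. On Friday, count gametocytes per red cell by Giemsa. For each culture, percentage conversion is 100 × Friday's gametocytaemia / Tuesday's parasitaemia.

Make that your figure, with gametocytaemia beside it, and caption a rise seen only on Wednesday as more marker-positive cells, with conversion unconfirmed.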